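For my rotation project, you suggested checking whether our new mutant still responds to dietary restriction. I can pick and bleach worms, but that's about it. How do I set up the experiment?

I'd use bacterial deprivation on plates, which means removing food from adults and needs little beyond picking and bleaching. You'll have four groups: wild-type N2 and the mutant, each with and without food. Allow six to seven weeks at 20 °C.

Keep both strains well fed for two or three generations, then bleach and put the eggs on NGM plates seeded with OP50. At late L4, recognisable by the pale crescent midway along the body, pick about 240 per strain onto seeded plates containing 50 µM FUdR, which prevents progeny. It's toxic, so wear gloves and get help pouring the first batch. Stage each strain by appearance, as the mutant may grow more slowly.

On day two of adulthood, split each strain between seeded and unseeded FUdR plates, with four plates of 30 per group. Let worms crawl on a spare empty plate first to shed bacteria. Include 100 µg/mL ampicillin in all these plates so stray bacteria can't grow, and seed the fed ones with tenfold concentrated OP50. Transfer every group on the same schedule, before the fed ones run short.

Score every two days, ideally with the strain labels coded. A worm is dead when it doesn't respond to gentle prodding. Record missing, ruptured or internally hatched worms as censored on that day, meaning they count only until then. Hungry worms climb the walls, so set up extra unfed plates.

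Plot Kaplan-Meier curves and compare fed with unfed by log-rank test, which the free OASIS 2 website does. Fed N2 typically live around 18 to 22 days, and deprivation should add roughly 20 to 50%. Without that gain, the mutant result is uninterpretable. To claim a weaker response, test the strain-by-diet interaction in a Cox model. Start three repeats a week apart to fit the rotation.

If too many escape or the mutant doesn't respond, follow up with a bacterial dilution series in liquid, which can reveal a shifted optimum.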